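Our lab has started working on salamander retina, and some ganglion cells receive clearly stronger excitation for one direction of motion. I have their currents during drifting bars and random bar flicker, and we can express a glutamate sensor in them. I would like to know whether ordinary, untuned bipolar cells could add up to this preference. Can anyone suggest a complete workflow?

Build the project around mapping single inputs in both space and time. Your flicker recordings can reveal a kinetic gradient as a tilted map. However, inputs with matching kinetics can be nearly as effective if their sizes, orientations or surrounds differ, and the summed current conceals those features.

1. Establish the preferred direction and image glutamate across the dendrites. Use small regions, since merged terminals look falsely wide.

2. Show independent black or white bars perpendicular to the preferred axis. About 20 µm suits mouse, so adjust for salamander. Choose an update interval of 20–200 ms from pilot responses, and continue until both halves of the data agree. Add other orientations to separate size from elongation.

3. Average each input's response after bar onset at every position in 20 ms bins. Read kinetics at the center, width at half maximum at the peak time, and surround strength, extent and timing from the flanks.

4. Regress every property on position along the preferred axis, grouping by cell and animal.

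5. Compare with full-field flashes and moving bars, confirming that the inputs are untuned. From entry to exit of preferred motion, a kinetic mechanism runs slow to fast. A size mechanism runs small to large, with matching flash kinetics but lengthening motion responses. An orientation mechanism turns from perpendicular to parallel. Surround gradients can run either way.

6. Sum the fitted inputs and predict held-out motion responses at several speeds. Calculate selectivity as ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from the preferred direction. Equalize one property at a time and measure the loss.

This reasoning comes from optimized feedforward models, so prevalence in tissue and detectability under imaging noise remain uncertain. Your split-half and held-out checks show how far to trust it. Inhibition can be roughly twice as powerful, and glutamate imaging cannot exclude it.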